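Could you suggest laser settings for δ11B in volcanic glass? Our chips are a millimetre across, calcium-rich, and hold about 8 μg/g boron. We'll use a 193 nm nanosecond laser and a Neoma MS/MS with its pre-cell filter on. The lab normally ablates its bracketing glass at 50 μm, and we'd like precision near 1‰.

Scattered calcium is the usual worry, but your filter removes that background. I'd think more about the weak signal, which invites you to treat samples differently from the standard. A standard cancels only the bias that it shares, so anything introduced by a sample-only setting stays in the result.

Here that setting would be a wider spot. On your instrument, carbonates read high when their beam exceeds the standard's, although older instruments and plasma-loading models suggest a fall. I suspect your chips would also look too heavy, but that needs checking in a silicate.

Choose the diameter on your lowest-boron chip, trying 80 μm at 4.5 J/cm² and 12 Hz and aiming for about 40 mV of 11B on 10^11 Ω amplifiers. Then bring the reference glass to that diameter, with the same fluence, repetition rate and mode, even if the two ablate at different speeds. Matched settings give accurate silicate values, which you should confirm with a secondary standard. Before allowing any mismatch, hold the reference beam fixed and measure a homogeneous volcanic glass in triplicate at smaller, equal and larger diameters.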